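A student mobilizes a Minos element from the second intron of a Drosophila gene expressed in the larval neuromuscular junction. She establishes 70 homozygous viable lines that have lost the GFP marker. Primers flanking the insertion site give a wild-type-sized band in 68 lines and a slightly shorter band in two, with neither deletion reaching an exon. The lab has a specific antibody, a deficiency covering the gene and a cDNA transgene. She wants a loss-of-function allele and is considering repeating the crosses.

**1. Should she discard these lines and start again?**

No. Her PCR examines only the insertion site. A line can lack detectable protein despite complete excision and intact exons, for example with a tiny lesion kilobases away. This is known from one characterized allele, so only staining will show whether she has any.

**2. What should she do with them?**

She should verify that the antibody signal disappears in homozygous deficiency embryos, then stain all 70 lines beside positive and null controls at a matched stage. In unsaturated images, S is the structure's mean intensity minus background. Residual signal is (S_line − S_null)/(S_control − S_null). She keeps lines that repeatedly fall below the range of control animals, whatever their band size.

**3. How does she confirm a candidate?**

She crosses it to the deficiency, scores staining and phenotype against heterozygous controls, and tests cDNA rescue. If it fails to complement, she sequences the whole locus, introns included, alongside the parental chromosome and a precise excision. That control line must itself have normal protein and phenotype.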